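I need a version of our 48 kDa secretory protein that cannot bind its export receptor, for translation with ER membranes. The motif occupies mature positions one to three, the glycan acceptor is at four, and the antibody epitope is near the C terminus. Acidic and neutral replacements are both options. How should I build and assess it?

Two jobs are crowded into a few residues, so damage meant for one could reach both. HIV integrase comes to mind: mutations that remove RNA binding also remove binding to the host protein INI1, and RNA gets too much credit. I could likewise assign a glycan's effects to my motif.

Acidic replacements between the cleavage site and an intact sequon can give normally cleaved but unglycosylated protein, even though wild type manages both glycosylation and receptor binding. The record is mixed, so I'll test mine.

I'll make the acidic mutant, and put an asparagine-to-glutamine change into both it and wild type. If its protease-protected band matches those standards, one glycan below wild type, and Endo H doesn't move it, I'll compare motifs using the glycan-free pair, first confirming that the intact motif still binds there.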